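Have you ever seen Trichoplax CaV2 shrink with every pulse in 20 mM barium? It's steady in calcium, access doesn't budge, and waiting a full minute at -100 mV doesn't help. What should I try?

Try a 50 ms prepulse to -200 mV immediately before every test step. This channel has an unusual use-dependent decay in barium that brief, strong hyperpolarization prevents and resting at -100 mV doesn't. The mechanism is unknown. Ordinary rundown fits poorly because calcium currents hold.

For the next recording, stabilize and compensate in calcium, wash in barium without pulsing, and use steps just long enough to reach peak. Turn off P/N and collect leak sweeps afterward. Repeat +10 mV every 30 seconds with and without the prepulse: it should steady barium currents and leave calcium currents unchanged. Then keep it for both ions, watching the leak, since -200 mV can stress seals.

If the decay persists, the other candidate is a use-dependent blocker. Fresh barium through a clean line, ideally with a mammalian CaV2 as a control, checks for contamination. Also give one pulse in barium, wait three minutes at -100 mV, and pulse again, comparing with cells pulsed throughout. If you lose only one pulse's worth, ration your depolarizations. Then return to calcium and compare with its original amplitude, since recovery would let you reset between runs.

If it still shrinks, try 2 to 5 mM barium, then 20 mM strontium. Adding 0.5 to 1 mM calcium to the barium is also worth testing, although it will reduce the current and complicate any measurement of calcium-dependent inactivation.

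If nothing works and you need pure barium, use the first sweep from each cell for kinetics, and a single ramp or steps bracketed by reference pulses for activation. Otherwise, I'd characterize it in calcium.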